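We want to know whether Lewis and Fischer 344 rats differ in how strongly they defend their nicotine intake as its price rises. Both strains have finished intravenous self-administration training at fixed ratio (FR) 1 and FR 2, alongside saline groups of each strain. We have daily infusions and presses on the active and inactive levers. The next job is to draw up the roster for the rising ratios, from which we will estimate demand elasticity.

Most people would first keep only rats pressing 2:1 for the active lever. But consider how the counts arise. At FR 2, random pressing earns roughly one infusion per four presses, so accuracy may matter only when prices rise. Early exclusion can therefore exaggerate acquisition differences and leave elasticity describing only quick discriminators.

It follows that you should also advance nondiscriminating rats whose infusions exceed their strain's concurrent saline 95% confidence limit, mean + t × SD/√n. Count those reaching 2:1 within a prespecified escalation window as late acquirers. Evidence is limited, so fit demand with and without them.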